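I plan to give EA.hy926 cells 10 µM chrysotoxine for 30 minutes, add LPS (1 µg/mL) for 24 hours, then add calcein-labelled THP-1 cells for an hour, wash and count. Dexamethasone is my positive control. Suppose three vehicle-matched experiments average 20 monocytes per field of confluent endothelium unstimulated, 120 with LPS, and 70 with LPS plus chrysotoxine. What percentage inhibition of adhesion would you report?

The assay counts monocytes held by the endothelium, and some stick without stimulation, so I'd subtract that baseline first. LPS adds 100 cells per field, and with chrysotoxine it adds 50.

Could cell death explain the drop? Killing enough endothelium to lose that many monocytes should leave obvious gaps, yet you're counting confluent fields. The THP-1 cells meet the compound for an hour at most, so substantial killing at 10 µM is unlikely there too.

I'd report 50% inhibition of LPS-induced adhesion, calculated as (120 − 70)/(120 − 20) × 100. Work it out within each of the three experiments to give the spread, and show dexamethasone alongside.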